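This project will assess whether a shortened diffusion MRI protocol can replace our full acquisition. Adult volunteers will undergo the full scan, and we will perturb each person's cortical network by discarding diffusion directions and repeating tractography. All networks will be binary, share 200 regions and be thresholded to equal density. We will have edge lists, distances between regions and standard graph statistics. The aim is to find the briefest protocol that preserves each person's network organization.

The primary outcomes will be long-edge recovery and the Spearman correlation of nodal degree with the full scan. The distributional score max(KS) will be secondary, because it is more sensitive to relocated short edges, whereas relocated long edges change hub identity more. A protocol could preserve local clustering and pass on that score while distorting long-range anatomy.

Recovery will be the number of shared edges over the number of full-scan edges, calculated in three bands divided at 30 and 90 mm. We will also report each band's proportion of shortened-scan edges missing from the reference.

The evidence for this unequal sensitivity is narrow, so we will calibrate locally. We will progressively swap reference edges for absent edges of similar length, moving each once, in shortest-first, longest-first and random order. All four KS components (degree, clustering, betweenness and edge length) and the degree correlation will be averaged over 30 runs.

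Agreement between different volunteers will serve as a minimum benchmark. No protocol with poor long-edge recovery will be accepted on the strength of its max(KS).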